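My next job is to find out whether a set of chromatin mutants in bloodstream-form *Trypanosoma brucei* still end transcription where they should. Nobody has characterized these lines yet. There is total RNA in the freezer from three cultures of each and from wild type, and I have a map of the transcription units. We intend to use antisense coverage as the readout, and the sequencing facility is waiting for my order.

My instinct is to order rRNA depletion alone, since it ought to retain everything oligo(dT) captures. But retaining an RNA doesn't guarantee that I'll see it change. Depletion brings along 10–100 times more wild-type antisense. If a share f rises k-fold, I observe 1 + f(k − 1), so a sixfold rise in a 1% share becomes 1.05-fold at any depth. That is probably why the peaks from base J loss need poly(A) selection. Selection alone won't do either, because the broad rise from H4v loss, up to about twofold, needs depletion. My mutants could resemble either, so I need both.

1. I'll divide every replicate between a stranded oligo(dT) library and a stranded, random-primed, depleted library. If available, J-null RNA will be my positive control for the first, and H4v knockout RNA for the second.
2. I'll count the strands separately along whole chromosomes in 5 kb windows, stepping by 1 kb and widening where reads are scarce. Each unit's direction defines antisense, so head-to-tail readthrough will count as sense.
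3. I'll scale to reads per million mapped reads and take mutant over wild type within each preparation. Scaling to total antisense or unit interiors would erase a uniform rise.
4. I'll plot the ratios against the boundaries, scoring peaks at termination sites separately from unit-wide increases.
5. I'll confirm that sense coverage holds steady and compare wild-type antisense between preparations. The expected sizes rest on thin evidence and may depend on kit and sequencer, so I want my own background estimate.
6. I'll label every finding with its RNA fraction, and call no line normal until I've examined both.

If something changes only in poly(A) RNA, altered processing or stability could also explain it. I would need nascent RNA to establish readthrough. For now, the order is two libraries per tube.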